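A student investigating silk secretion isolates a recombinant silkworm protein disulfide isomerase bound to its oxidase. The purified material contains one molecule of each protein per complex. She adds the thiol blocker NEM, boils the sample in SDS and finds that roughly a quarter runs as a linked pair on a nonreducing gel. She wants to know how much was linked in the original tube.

**What can she conclude?** At least a quarter was linked. Given the 1:1 ratio, nearly all might have been.

**Why might additional NEM fail to help?** The active site's second, resolving cysteine may remain buried until denaturation, then break the link before being blocked.

**How can she test this in silkworm?** She should mutate each site's resolving cysteine to alanine individually, confirm unchanged complex migration, and compare 1 − (nonreduced monomer ÷ reduced monomer) at identical loading. Much higher linkage supports cleavage, though mutants can exaggerate occupancy. She reports both fractions and the ratio.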